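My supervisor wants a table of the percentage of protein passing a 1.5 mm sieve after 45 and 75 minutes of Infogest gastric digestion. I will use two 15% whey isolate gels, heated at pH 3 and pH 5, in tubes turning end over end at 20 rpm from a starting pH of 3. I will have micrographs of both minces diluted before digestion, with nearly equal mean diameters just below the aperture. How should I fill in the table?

A table filled in from the micrographs would show nearly full passage for both gels, and its pH 3 row would be wrong. At your times, expect that gel to leave around a fifth of its nitrogen on the sieve. The pH 5 gel goes through entirely. The acidic fragments might stick together, but oversized single pieces hidden by the mean are another possibility.

Get your entries from the digests themselves:

1. Assay nitrogen in each fresh mince and weigh what you load.
2. Run duplicate tubes per gel and time, along with blanks of enzyme and fluids.
3. Sieve each tube's contents, using an identical small water rinse.
4. Weigh filtrate aliquots straight away, because evaporation nudges the result upwards, and determine nitrogen in the whole filtrate.
5. Subtract the blank, divide by the nitrogen loaded, and multiply by 100.

Compare those percentages with what the micrographs predict. Wherever they conflict, enter the sieve figure, and put the tumbling speed and starting pH in the caption, because retention depends on the digestion method.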